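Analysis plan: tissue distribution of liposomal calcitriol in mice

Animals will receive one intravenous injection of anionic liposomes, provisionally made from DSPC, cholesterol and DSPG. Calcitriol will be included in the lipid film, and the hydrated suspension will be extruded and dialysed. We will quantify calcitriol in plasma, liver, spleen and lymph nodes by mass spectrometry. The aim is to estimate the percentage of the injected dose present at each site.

Change the main phospholipid to DOPC before preparing any material for injection. The provisional DSPC formulation retains roughly 2% of its calcitriol after processing, whereas the DOPC version retains roughly 60% at much the same size and zeta potential. With DSPC and a dose inferred from the recipe, every tissue percentage would have a denominator about fifty times too large, and particle checks would not expose the error.

Each batch will be assayed by reversed-phase chromatography with detection at 252 nm. The injected dose is the measured stock concentration multiplied by the volume given. Because retention by DOPC liposomes during storage has not been established, stored stock will be separated from any released drug and assayed again before use.

For each tissue, we will subtract the endogenous calcitriol found in mice given lipid-matched empty liposomes. The percentage of injected dose is then 100 times the remaining amount divided by that animal's dose. A free calcitriol group will show how the carrier alters distribution.

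Only DOPC batches with a current calcitriol measurement will be released for injection.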